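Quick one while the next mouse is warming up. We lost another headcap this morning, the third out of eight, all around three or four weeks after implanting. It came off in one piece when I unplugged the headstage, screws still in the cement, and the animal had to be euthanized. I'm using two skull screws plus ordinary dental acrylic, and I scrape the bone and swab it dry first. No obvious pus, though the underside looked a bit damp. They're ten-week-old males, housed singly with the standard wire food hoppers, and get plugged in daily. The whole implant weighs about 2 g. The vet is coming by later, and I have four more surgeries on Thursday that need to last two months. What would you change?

My best bet is that the bone around the screws is weakening, and daily unplugging finishes the job. Ordinary acrylic barely bonds to bone, so two screws take all the load.

On Thursday, remove all periosteum, score and dry the skull, and cover it with C&B Metabond before building up with acrylic. Use three or four screws across different skull plates if they fit. Drill snug pilot holes in brief bursts with saline cooling, since heat causes delayed loosening. Keep cement off muscle and seal the skin edge with Vetbond. If you can't get Metabond in time, use a light-cured dental adhesive such as OptiBond with flowable composite.

Starting today, hold the implant's connector while unplugging so the skull takes no pull, using brief isoflurane if your recordings allow. Counterbalance the cable, and replace the hoppers with floor feeding to prevent snagging.

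The dampness could be tissue fluid under a loose cap, but low-grade infection needn't produce pus. Refrigerate today's cap and carcass for the vet. Clean, enlarged screw holes favor mechanical or drilling damage, while soft bone, odor or granulation tissue warrants a culture and a review of asepsis.

Have the vet check the remaining five for rocking or wet margins too, and don't plug in any with a loose cap.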